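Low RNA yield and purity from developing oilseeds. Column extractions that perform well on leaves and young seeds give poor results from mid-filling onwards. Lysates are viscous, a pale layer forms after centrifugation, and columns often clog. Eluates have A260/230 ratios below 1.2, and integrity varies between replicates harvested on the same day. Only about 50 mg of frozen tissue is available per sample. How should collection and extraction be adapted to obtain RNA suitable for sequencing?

Switch to a CTAB and chloroform extraction before any column. The pale layer is almost certainly oil, while polysaccharides and storage protein probably cause the viscosity and clogging. Variable integrity most likely reflects thawing or handling delays.

1. Stage seeds by days after flowering, freeze them in liquid nitrogen immediately after dissection, and store at −80°C.
2. Grind frozen and use 20 to 25 mg, keeping the rest for a second attempt.
3. Add 900 µl of buffer at 65°C containing 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, with 2% fresh mercaptoethanol. Work in a fume hood, vortex immediately and incubate for 10 minutes.
4. Spin at 12,000 g for 5 minutes at room temperature, since CTAB precipitates in the cold. Collect the liquid beneath the oil.
5. Extract twice with an equal volume of 24:1 chloroform and isoamyl alcohol, avoiding the interface.
6. Add one third volume of 8 M LiCl, leave overnight at 4°C, and spin cold at 16,000 g for 30 minutes. Most polysaccharide stays in solution.
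7. Wash with 75% ethanol, dissolve, and clean up on a column with DNase treatment. Add an extra wash and a dry spin, then elute in 30 µl.

Aim for A260/230 above 1.8, RIN of at least 7 and about 500 ng by fluorometry, subject to your provider's requirements. Absorbance ratios are unreliable below roughly 20 ng/µl, so don't reject dilute samples on that alone.

If lysates remain viscous, double the buffer. A low ratio in a free-flowing eluate suggests guanidine carryover, which ethanol reprecipitation should remove. If integrity still varies, grind fewer samples at once and chill all tools.

For many samples, a kit intended for difficult tissue, such as Spectrum Plant Total RNA, is quicker, provided you remove the oil first. TRIzol alone tends to carry polysaccharides through. Trial your method on spare seed from the oldest stage, then use it for every stage so extraction differences don't mimic developmental changes.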